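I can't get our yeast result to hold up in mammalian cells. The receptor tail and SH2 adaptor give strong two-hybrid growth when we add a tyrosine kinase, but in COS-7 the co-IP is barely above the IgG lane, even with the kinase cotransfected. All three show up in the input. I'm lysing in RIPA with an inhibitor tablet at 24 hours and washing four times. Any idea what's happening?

My best bet is that you're losing the phosphotyrosine after lysis, since many tablets only inhibit proteases. Add 1 mM activated sodium orthovanadate to both lysis and wash buffers. RIPA may also strip the adaptor off, so switch to 1% NP-40 with 150 mM NaCl and three quick, cold washes.

Otherwise, the tail may never get phosphorylated in COS-7. To distinguish these, repeat with and without 100 µM fresh pervanadate for ten minutes before lysis, and blot the receptor IP for phosphotyrosine.

Signal only with pervanadate suggests cellular phosphatases are winning. No signal suggests an inactive or mislocalised kinase, so try an activated version or a membrane-anchored tail. If phosphorylation is strong but binding stays weak, crosslink with 1 mM DSP before lysis, using a tyrosine-to-phenylalanine tail as your negative control.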